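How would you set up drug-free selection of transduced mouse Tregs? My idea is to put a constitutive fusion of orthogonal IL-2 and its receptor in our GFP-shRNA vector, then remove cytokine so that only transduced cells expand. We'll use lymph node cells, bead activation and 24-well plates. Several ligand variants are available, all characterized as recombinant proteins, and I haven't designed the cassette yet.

Best answer: Notice that the parts were characterized separately but will work as one chain. Being attached helps a ligand bind without guaranteeing that its receptor lasts. Strong binding might even trigger early receptor breakdown, though that is still a hypothesis.

Your best recombinant IL-2 could then give hardly any growth advantage, and you might decide that the hairpin is toxic.

Attenuated variants can outperform potent ones once fused, so put them on your cloning list. There's too little evidence to name an ideal affinity. Try every ligand with both CD25-derived and glycine-serine linkers, 15–26 residues long, using a neutral hairpin. Include starved and fed wells, and divide the GFP-positive percentage on day five of withdrawal by that on day one. Keep the pairing with the highest ratio that also maintains Bcl-2 and dilutes a division dye.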